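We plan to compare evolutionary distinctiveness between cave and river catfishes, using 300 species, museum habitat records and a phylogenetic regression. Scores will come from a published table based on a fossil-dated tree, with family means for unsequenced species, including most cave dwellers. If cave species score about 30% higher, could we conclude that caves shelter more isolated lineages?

One of your groups mostly carries values taken from members of the other. A number transferred between classes describes the class it came from, and can conceal how the new one differs. Membrane modellers meet this when a simulation box adequate for a simplified model proves too small for an all-atom one, whose two layers ripple together only over longer distances.

Your cave scores probably say more about sequenced river relatives than about cave lineages. In tetrapods, genus or family means can overstate a species' own score by about 40% on average, and your difference might only reflect which families supplied the cave species' values. You might credit caves with an effect of the gap-filling method. For catfishes that is only a suspicion, and even tetrapod results vary between labs.

Don't compare imputed and tree-derived scores as equivalent, because the former can be biased while the latter hold. Check using the best dated tree of the whole clade. Fix its topology, constrain missing species to their genus or family, and sample complete trees, for example with PASTIS and MrBayes. Plot published scores against the new fair-proportion medians, where inflated entries should lie above the 1:1 line. Claim a cave difference only if it survives recalculation.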